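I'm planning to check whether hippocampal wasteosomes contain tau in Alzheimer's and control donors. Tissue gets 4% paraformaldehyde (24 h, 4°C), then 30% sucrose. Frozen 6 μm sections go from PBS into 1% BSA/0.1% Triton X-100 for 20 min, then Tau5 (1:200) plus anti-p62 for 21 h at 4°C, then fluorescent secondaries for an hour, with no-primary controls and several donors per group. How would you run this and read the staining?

The p62 should outline the wasteosomes, so finding them ought to be easy. What I wonder is whether Tau5 can reach any tau they hold. Triton opens lipid membranes, but these bodies are densely packed polyglucosan, and their proteins will have been cross-linked for 24 hours. Twenty minutes of detergent will neither loosen that matrix nor reverse the cross-links. Sectioning at 6 μm cuts many of them open, but leaves masked epitopes masked.

Would the controls reveal that? The no-primary sections only test background. Tangles could stain while tau inside wasteosomes stays hidden, and an accessible p62 rim says little about another protein. Both groups share the problem, but it pushes both towards zero, so a real difference could vanish however many donors you add.

That calls for antigen retrieval. However, a starch-like body can dissolve in hot buffer and release its contents, so the heating needs titrating. I'd take adjacent Alzheimer's sections through near-boiling citrate at pH 6 for, say, 0, 10, 20, 30 and 40 minutes, checking wasteosome numbers and shape with p62 and parallel PAS staining. Nearby tangles would confirm that Tau5 works. I'd also use an IgG1-specific secondary for Tau5, since stray IgM in antibody preparations can bind wasteosomes.

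Then I'd apply one condition to all donors and score, blinded, the fraction of p62-positive bodies containing tau. Confocal sections would separate internal signal from surrounding neurites, and each donor would count as one replicate.

As written, the protocol is likely to give p62-positive wasteosomes with little or no tau in either group, and you could not read that as absence. Add retrieval, choose a time that unmasks tau while keeping the bodies intact, and only then compare Alzheimer's with control donors.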